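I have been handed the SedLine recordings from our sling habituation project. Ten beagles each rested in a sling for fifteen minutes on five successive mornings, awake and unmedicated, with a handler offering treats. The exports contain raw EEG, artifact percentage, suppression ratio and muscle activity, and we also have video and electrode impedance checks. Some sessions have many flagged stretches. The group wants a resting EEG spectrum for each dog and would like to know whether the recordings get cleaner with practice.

My instinct is to drop the flagged epochs and analyze the rest. Could that throw away the very thing we want to measure?

It could in dogs anesthetized deeply enough for burst suppression. SedLine sometimes labels their nearly flat EEG as artifact even though nothing is moving, so exclusion can remove the deepest periods. These beagles, however, were awake, had received no drugs and were taking treats. There was no anesthetic suppression to mislabel. Chewing, head turns and tugged leads are the expected sources of artifact, and ordinary cleaning is appropriate.

1. I will align the exports with the video and divide each session into epochs of equal length.
2. I will fix one artifact cutoff before looking at differences between mornings, and reject epochs above it. Stretches with poor electrode contact will go too.
3. I will spot-check rejected epochs against the video and muscle activity, then skim the retained traces for blinks or chewing that the monitor missed.
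4. For each dog and morning, I will calculate the percentage lost as 100 × rejected epochs / recorded epochs. I will also calculate mean artifact percentage before any rejection, since that is the outcome for the habituation question.
5. I will compute power spectra from the retained epochs and average them within each session, then within each dog. That keeps a calm animal with plenty of usable data from dominating any group summary.
6. I will plot each dog's artifact percentage across the five mornings, with muscle activity alongside. If both fall while impedance stays similar, that will support the idea that the dogs are settling.

The report will give the cutoff and the losses for each morning, and identify sessions with too little clean signal for a dependable spectrum. I can go ahead with the exclusions.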